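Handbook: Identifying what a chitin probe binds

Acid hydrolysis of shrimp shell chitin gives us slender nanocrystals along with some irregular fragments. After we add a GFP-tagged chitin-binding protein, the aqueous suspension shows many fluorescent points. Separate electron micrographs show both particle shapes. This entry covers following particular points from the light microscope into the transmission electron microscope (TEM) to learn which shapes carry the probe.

The essential step is to set the particles in gelatin before either image. A plain wet drop rearranges and clumps its particles as it evaporates, while drying it beforehand sacrifices much of the GFP signal.

1. Combine equal masses of labeled suspension (0.002 mg/mL) and 2% gelatin. The resulting 1% gelatin should keep particles separate, bright and stationary without hiding them in TEM.
2. Give the mixture 15 minutes at 45 °C so that it blends evenly, then return it to room temperature.
3. Place 5 µL on a Formvar/carbon finder grid, wait 2 minutes and blot, because excess gelatin reduces contrast.
4. Photograph the fluorescence straight away, since electrons will damage the label. Note landmarks and avoid the bars, which can give background.
5. Let the grid dry and revisit those positions by TEM. Skip washes and stains, because rewetting can shift particles.
6. Compare the arrangement of neighbors in both images and inspect a gelatin-only blank. Support for this preparation is limited and comes from bacterial cellulose, so chitin and its probe need checking.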